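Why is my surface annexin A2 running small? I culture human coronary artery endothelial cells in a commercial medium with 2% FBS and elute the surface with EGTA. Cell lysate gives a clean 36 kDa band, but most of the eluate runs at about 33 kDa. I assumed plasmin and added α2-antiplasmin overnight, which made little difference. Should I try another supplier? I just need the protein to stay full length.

Your α2-antiplasmin may be fine. Keep it and add chymostatin as well. Serum, even at 2%, is the probable source of a chymotrypsin-like activity that can account for most of that band. Plasmin produces a fragment of almost the same size, so switching to chymostatin alone will not rescue the protein either.

Here is how I would set it up.

1. Strip half your wells using 10 mM EGTA in Hank's solution without calcium or magnesium, for 20 minutes at 4°C. These will show newly displayed protein, where plasmin's effect is more apparent. Leave the rest unstripped.
2. Give each half four treatments in your normal medium: nothing, 0.66 µM α2-antiplasmin, 30 µM chymostatin, and the two together. Have them present from the beginning, and add the chymostatin fresh because it does not last in water. Cells reportedly tolerate 24 hours.
3. Collect EGTA eluates and use a gel that spreads out 30–36 kDa. Probe with a C-terminal antibody, since the N-terminus is what gets lost, and load stripped-cell lysate to mark the intact protein.
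4. Look beyond band darkness. Antiplasmin alone may just sharpen the fragment, while chymostatin alone may leave a slightly larger one and another near 31 kDa. Such changes point to a remaining protease. You are done when the combination leaves hardly anything under 36 kDa.
5. Check your FBS and supplement against a chromogenic chymotrypsin substrate, and take even a weak signal seriously.
6. Save the medium, because blocking plasmin can raise the release of membrane-bound annexin A2. Clear it at 2,000×g for 5 minutes, centrifuge the supernatant at 17,000×g for 30 minutes and blot that pellet.

The evidence is limited to qualitative blots in one endothelial line, and the chymotrypsin-like enzyme has not been identified. Plasmin may dominate in other cells, such as monocytes, so rerun the four treatments if you change cells, serum lot or medium.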